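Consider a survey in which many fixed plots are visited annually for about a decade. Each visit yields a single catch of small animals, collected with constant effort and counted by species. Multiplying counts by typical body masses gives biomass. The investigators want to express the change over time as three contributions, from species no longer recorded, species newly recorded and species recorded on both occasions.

Divide each catch at random into two halves, and let their comparison define what zero years of change looks like. The reason follows from how catches arise.

If a species has expected count m under Poisson sampling, it is missed with probability exp(−m). Scarce species therefore come and go on paper even in a constant community. Randomly halving a Poisson count gives two independent counts with mean m/2, so the halves act as simultaneous samples. No decline can lie between them. By contrast, reshuffling pooled years with their totals fixed reproduces any uniform decline, and subtracting that baseline erases it.

1. For a catch of N individuals, draw k from a Poisson distribution with mean N/2, redrawing unless 0 < k < N. Put k random individuals, without replacement, in A and the remainder in B.

2. Partition A against B and the reverse. Loss is minus the biomass of species unique to the first, gain is the biomass of those unique to the second, and shared species account for the remaining change.

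3. Compare years A with A and B with B. Halves miss more species than whole catches, so only halves match this baseline. Express biomass per half-sample.

4. Use several starting years and all lags having at least two year pairs.

5. Regress each component on lag, including lag zero, with random effects for plot, starting year and comparison year. Use sign(x)√|x| if residuals are heavy-tailed. Departure from lag zero is the signal.

6. Since comparisons share catches, fit 1,000 random subsets, each using any plot-year once. Report the median and the 2.5th and 97.5th percentiles.

7. Refit without lag zero, with other starting years, and without species found in under 10% or 30% of plots. Plot the baseline and coverage, roughly 1 − singletons/N, by year to detect shifting noise.

Clumping breaks the Poisson assumption and can make halves understate noise. Field validation is limited, so compare with true replicates where possible. Weather effects on catchability remain unmeasured, and a loss need not be an extinction.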